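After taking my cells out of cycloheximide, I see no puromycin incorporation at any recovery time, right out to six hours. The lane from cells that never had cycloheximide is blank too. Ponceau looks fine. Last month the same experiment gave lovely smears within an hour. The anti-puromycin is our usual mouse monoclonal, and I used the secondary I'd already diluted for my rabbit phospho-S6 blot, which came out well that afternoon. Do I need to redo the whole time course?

Probably not. The secondary from your rabbit phospho-S6 blot is anti-rabbit, so it won't detect a mouse anti-puromycin. That explains why even the lane without cycloheximide is blank despite a good Ponceau.

Wash the membrane three times for five minutes in TBST, add fresh anti-mouse secondary at your usual dilution (typically 1:5,000 to 1:10,000 for HRP) for an hour at room temperature, then wash and develop. The primary should still be bound, so there is no need to strip. If the membrane has dried or sat for days, rewet it (methanol first for dry PVDF), reblock and repeat the primary overnight at 4 °C. If it has been thrown out, run leftover lysate.

Should it stay blank, run your untreated sample beside one of last month's lysates, if you have any, with fresh antibodies. Two blank lanes point to detection, most likely the primary. A smear only in the old lysate means this puromycin pulse failed, and only then would I repeat the time course, after testing a fresh puromycin aliquot on one well.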